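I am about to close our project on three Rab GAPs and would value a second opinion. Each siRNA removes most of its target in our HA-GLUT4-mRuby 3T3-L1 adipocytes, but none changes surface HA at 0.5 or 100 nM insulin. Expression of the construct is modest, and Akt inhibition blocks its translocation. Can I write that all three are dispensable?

Not yet, because a reporter that responds to inhibitors can still overlook knockdowns. Retest all three in parental adipocytes, staining endogenous surface GLUT4.

Alongside, deplete about ten established regulators comparably in both lines and co-stain surface transferrin receptor. Divide signals by non-targeting controls, then regress reporter-line responses on parental responses for each cargo and dose. Trust the reporter if its slope approaches one with only replicate scatter. If only transferrin receptor agrees, suspect the reporter. This failure is documented for just one construct, so the comparison must decide for yours.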